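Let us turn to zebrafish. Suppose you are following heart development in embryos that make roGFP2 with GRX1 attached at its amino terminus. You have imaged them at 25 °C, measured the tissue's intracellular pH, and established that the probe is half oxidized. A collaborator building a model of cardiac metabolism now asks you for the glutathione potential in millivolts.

Begin with the midpoint of the whole fusion, about −290 mV. At half oxidation, the potential equals that midpoint minus 59.16 × (pH − 7) mV.

You may want to borrow −280 mV from plain roGFP2, since enzymes cannot move equilibria. But joining two proteins can change the stability of the sensor's disulfide, and your collaborator would receive a number roughly 10 mV too oxidizing. The shift has not been widely tested, so confirm it by titrating both purified forms in parallel against DTT redox buffers. A different linker or orientation needs its own measurement.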